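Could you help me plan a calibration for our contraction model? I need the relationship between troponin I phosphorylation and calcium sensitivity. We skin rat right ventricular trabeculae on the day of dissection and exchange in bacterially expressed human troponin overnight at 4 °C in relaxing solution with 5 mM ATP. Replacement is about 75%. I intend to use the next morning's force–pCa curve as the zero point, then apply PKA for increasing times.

Secure the zero point first, because the whole calibration depends on it. Dilution predicts (1 − f) × P, where f is the fraction replaced and P is the starting phosphorylation. If P is 1.8 mol Pi/mol, that gives 0.45, but you could have about twice as much, probably because retained kinases phosphorylate incoming troponin even in the cold without added cAMP. One phosphate per molecule can already lower calcium sensitivity, so you could miss much of the response.

Dephosphorylate after exchange. Doing it earlier allows overnight rephosphorylation, and kinase inhibitors leave native phosphate in place.

1. Mount the exchanged trabecula. Remove ATP with three washes in rigor buffer containing, in mM, 25 imidazole, 153 potassium propionate, 1.5 MgCl₂, 10 EGTA and 1 DTT.
2. Wash three times in that buffer with 1 mM MnCl₂ and no EGTA, which would bind the enzyme's manganese.
3. Add 3,000 units/mL lambda phosphatase in the manganese buffer for one hour at room temperature.
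4. Give three ten-minute washes in relaxing solution, set sarcomere length and record your zero point immediately. Then start PKA, comparing each trabecula with its own baseline.
5. Run Phos-tag Western blots of fresh, exchanged and dephosphorylated samples, each PKA time, and time-matched controls without PKA. Include standards for both species, because monophosphorylated human troponin I runs with the unphosphorylated rat protein.
6. Calculate mol Pi/mol from band intensities as (1P + 2 × 2P)/(0P + 1P + 2P), aiming for a baseline below 0.1.
7. Confirm f from troponin T, whose human form migrates more slowly. Phosphorylation above the dilution prediction suggests kinase activity during exchange, although the enzyme is unidentified.

Expect baseline pCa50 to rise by roughly 0.1 and the curve to flatten, though the evidence is limited. Myosin-binding protein C, troponin T and the regulatory light chain also lose phosphate, so your model should allow for several proteins contributing to the PKA response.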